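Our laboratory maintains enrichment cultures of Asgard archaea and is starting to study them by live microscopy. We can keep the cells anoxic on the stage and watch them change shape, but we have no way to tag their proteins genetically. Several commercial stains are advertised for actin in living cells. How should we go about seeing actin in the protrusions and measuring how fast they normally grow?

Start with the original SPY650-FastAct, diluted 1:1,000 into the culture for at least three hours without oxygen. Advertised advantages come from eukaryotic cells and can mislead here: in Lokiarchaeum, this probe lights up bodies and moving protrusions, while FastAct_X and SiR-actin leave them nearly dark. It also makes protrusions grow about half as fast, so locate actin with the stain and measure normal growth in unstained cells by phase contrast. The evidence covers just one species. For other lineages, compare probes if you can, and use the lowest concentration that reveals protrusions that still move.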